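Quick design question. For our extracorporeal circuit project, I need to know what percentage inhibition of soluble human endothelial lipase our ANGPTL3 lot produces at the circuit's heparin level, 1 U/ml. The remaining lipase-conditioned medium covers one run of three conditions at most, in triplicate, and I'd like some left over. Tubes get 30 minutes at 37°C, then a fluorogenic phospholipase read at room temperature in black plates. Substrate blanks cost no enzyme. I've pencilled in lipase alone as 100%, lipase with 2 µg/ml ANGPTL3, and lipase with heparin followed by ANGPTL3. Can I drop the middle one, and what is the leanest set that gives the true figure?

The pencilled design spends all nine tubes, and its relevant comparison changes two things at once. Lipase with heparin and ANGPTL3, divided by lipase alone, gives the inhibition due to ANGPTL3 only if heparin itself leaves the activity unchanged.

The amounts give no grounds for assuming that. Heparin at 1 U/ml is roughly 5 µg/ml, or a few hundred nanomolar, against about 40 nM ANGPTL3 monomer and probably less lipase. Endothelial lipase binds heparin, which is thus plentiful enough to alter its stability during 30 minutes at 37°C, or its access to substrate. Suppose heparin raised activity from 100 to 140 and ANGPTL3 brought that down to 84. You would report 16% inhibition when the true figure was 40%. That effect is only a risk, but none of your three conditions could expose it.

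The middle condition measures inhibition without heparin, which you do not need for the circuit. Lipase alone is equally dispensable once the reference contains heparin. Any weakening of ANGPTL3 by heparin is part of the answer you want, and adding heparin first suits an already heparinised circuit. Reading at room temperature slows both arms and should largely cancel in the ratio, while initial slopes avoid distortion from substrate depletion. Spontaneous hydrolysis is covered by blanks that cost you no medium.

Yes, drop the middle condition, and add heparin to your reference. Run two conditions in triplicate: lipase with 1 U/ml heparin followed by ANGPTL3's buffer, and lipase with the same heparin followed by 2 µg/ml ANGPTL3. Subtract matching substrate blanks and calculate inhibition from initial rates as 100 × (1 − ANGPTL3 rate/reference rate). I am confident this is the right comparison, and it leaves a third of your medium.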